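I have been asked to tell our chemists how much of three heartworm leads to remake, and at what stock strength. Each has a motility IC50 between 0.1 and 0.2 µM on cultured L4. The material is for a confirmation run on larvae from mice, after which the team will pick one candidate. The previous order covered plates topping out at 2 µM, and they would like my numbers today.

I should order enough to reach 300–1,000 times each cultured IC50, so about 100 µM, provided the compounds dissolve in medium. That takes 0.1 µmol per millilitre at the top dose, plus the lower doses, replicates and medium changes. A 20 mM stock keeps solvent at 0.5%. Cultured larvae are stunted and can greatly overstate potency, so stopping at 2 µM could leave three flat, unrankable curves. Evidence covers very few drugs, so I will measure each lead's shift with both larval types side by side.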